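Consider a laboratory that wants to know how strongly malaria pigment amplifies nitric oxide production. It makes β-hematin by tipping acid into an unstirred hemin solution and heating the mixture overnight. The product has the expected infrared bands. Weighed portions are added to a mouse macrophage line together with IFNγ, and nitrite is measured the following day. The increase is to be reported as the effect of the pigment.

Equal masses of β-hematin need not be equally active. Abrupt, unstirred precipitation favors aggregates of crystallites around 0.1 µm across, whereas parasites make crystals of 0.5–1 µm. Both sizes show the same identifying infrared bands. At 50 µg/ml, expect the small form roughly to triple IFNγ-induced nitric oxide and parasite-sized synthetic crystals roughly to double it. These estimates rest on a single mouse line.

The remedy lies in the synthesis. Stir while dissolving the hemin and while adding propionic acid dropwise over 20 minutes to about pH 4, then leave the mixture still at 70°C for 18 hours. After washing and drying, accept only batches with uniform 0.8–1.0 µm crystals by scanning electron microscopy and Cu Kα diffraction peaks about 0.3° wide.

Whether the result represents natural pigment is a separate question. That material carries lipids and can be more stimulatory than acid-precipitated hemozoin, although the evidence is limited and leaves crystal size unmeasured. Assay it beside the accepted batch at equal heme doses before claiming either an overestimate or an underestimate.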